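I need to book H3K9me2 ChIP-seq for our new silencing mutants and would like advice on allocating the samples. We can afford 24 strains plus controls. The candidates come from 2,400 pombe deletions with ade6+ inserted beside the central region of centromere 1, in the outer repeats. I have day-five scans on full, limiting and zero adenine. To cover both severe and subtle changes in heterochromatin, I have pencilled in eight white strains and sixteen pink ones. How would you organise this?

Rebuild the candidate list before booking, because those sixteen places for pinks could waste much of your budget. White colonies identify severe defects well enough. For subtler ones, moderate growth without adenine is likely to be about fourfold richer in established silencing genes than pink colour is.

1. On the zero-adenine scans, check that a mild mutant such as sir2Δ outgrows wild type. Classify every strain's growth as strong, moderate, barely above wild type or wild type.

2. Advance all strong and moderate growers, whatever their shade, and drop the allocation for pinks.

3. Work out the share of known silencing genes in each growth and colour class, widening the growth cutoff if they persist below it. This matters because the rule has had little testing across insertion sites and can miss weak effects.

4. Confirm the deletions by PCR, then look for native centromeric transcripts at twice the wild-type level or more by RT-qPCR.

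5. Choose up to 24 confirmed strains from both growth classes for ChIP-seq, with wild type and clr4Δ as controls. If fewer qualify, spend the remainder on replicates.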